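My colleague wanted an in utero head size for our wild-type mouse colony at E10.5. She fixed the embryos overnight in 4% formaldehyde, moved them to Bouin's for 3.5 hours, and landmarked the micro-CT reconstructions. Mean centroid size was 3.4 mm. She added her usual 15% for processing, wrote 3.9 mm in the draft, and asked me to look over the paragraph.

The allowance is too small. Bouin's can shrink these heads by 26–27% linearly, so she should divide by the fraction remaining: 3.4 / 0.735 gives about 4.6 mm. The draft should state all three numbers and the assumption of equal shrinkage along every axis. Because findings differ among laboratories, she should verify the factor by photographing the same embryos before and after processing. Switching to formaldehyde with glutaraldehyde would cut the loss to about 2–8%, although she would still need to check whether shape survives scanning in air.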